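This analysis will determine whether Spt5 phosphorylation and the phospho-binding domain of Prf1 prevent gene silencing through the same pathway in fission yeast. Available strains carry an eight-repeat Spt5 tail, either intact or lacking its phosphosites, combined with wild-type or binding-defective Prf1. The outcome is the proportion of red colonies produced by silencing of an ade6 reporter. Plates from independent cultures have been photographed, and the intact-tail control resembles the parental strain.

Test the double mutant with the native eighteen repeats before assigning a pathway. The eight-repeat tail is itself a mutation and can convert epistasis into strong synergy. A normal control does not exclude this, and neither does agreement between phosphosite single mutants at the two lengths.

We will integrate a synthesized, fully substituted eighteen-repeat array at spt5 and score all eight length, site and Prf1 combinations, reporting uncertainty across cultures. A native-length double mutant resembling the stronger single will support a shared pathway. Synergy found only with eight repeats will be reported as buffering by length.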